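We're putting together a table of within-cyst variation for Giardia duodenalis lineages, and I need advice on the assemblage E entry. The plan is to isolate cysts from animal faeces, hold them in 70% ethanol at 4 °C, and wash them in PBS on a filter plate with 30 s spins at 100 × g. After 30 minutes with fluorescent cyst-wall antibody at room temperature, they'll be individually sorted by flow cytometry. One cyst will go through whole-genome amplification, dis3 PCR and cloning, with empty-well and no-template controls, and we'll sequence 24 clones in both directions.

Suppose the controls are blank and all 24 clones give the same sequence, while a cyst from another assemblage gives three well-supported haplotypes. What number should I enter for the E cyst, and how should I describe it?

A mature Giardia cyst holds four nuclei, roughly 16 genome copies, inside a tough wall. Cold 70% ethanol preserves DNA, and brief 100 × g spins and antibody staining are gentle. For handling to erase variation, every copy of the other haplotypes would have to disappear while one stayed amplifiable. That is unlikely here, especially as the same workflow recovered three haplotypes from another cyst.

Enter **1**, described as "one dis3 haplotype detected in a single assemblage E cyst; 24/24 clones identical; controls negative". Those clones would miss a variant making up a quarter of the amplified product only about 0.1% of the time. The entry applies to that locus in that cyst.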